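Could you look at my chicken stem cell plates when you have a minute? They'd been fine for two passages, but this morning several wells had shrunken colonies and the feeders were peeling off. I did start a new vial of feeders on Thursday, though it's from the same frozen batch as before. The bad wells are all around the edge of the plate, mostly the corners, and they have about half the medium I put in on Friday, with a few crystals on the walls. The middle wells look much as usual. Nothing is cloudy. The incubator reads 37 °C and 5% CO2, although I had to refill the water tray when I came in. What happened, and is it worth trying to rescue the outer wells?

This looks like evaporation, almost certainly because the water tray ran dry. Edge and corner wells lose water fastest, and losing half the volume roughly doubles the salt concentration, enough to shrink colonies and lift feeders. The crystals are dried medium. The new feeders are unlikely to be responsible, since the middle wells are fine.

I'd only try rescuing outer wells that hold something irreplaceable or still have bright, attached colonies. Otherwise, expand from the middle, as stressed survivors may differentiate.

For today:

- Change the medium in the middle wells, since they have probably concentrated a little too. Check any other plates in that incubator.
- In wells you want to save, gently add warm medium back to the original volume, wait about 30 minutes, then replace it with fresh. This softens the osmotic shock.
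- Plate fresh feeders so they are ready tomorrow, then move surviving colonies onto them, as peeling layers rarely reattach. Pool sparse wells of the same line, and keep them separate from your healthy stock.

Give the rescued cells two or three days. Compact, enlarging colonies are worth keeping, whereas dark, granular or flattened ones can go. If the middle wells decline too, thaw an earlier passage if you have one.

To prevent a repeat:

- Top up the tray with sterile distilled water twice a week, including every Friday.
- Fill the outer wells with sterile PBS and culture in the inner ones. On plates with few wells, fill the gaps between them if the design allows.
- Use a generous volume over weekends, around 0.75 to 1 mL per well in a 24-well plate, and keep plates away from the fan and door.

If the tray empties unusually quickly again, inspect the door seal, because the temperature and CO2 readings won't warn you about low humidity. Once the good wells are ready to split, freeze a couple of vials as insurance.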